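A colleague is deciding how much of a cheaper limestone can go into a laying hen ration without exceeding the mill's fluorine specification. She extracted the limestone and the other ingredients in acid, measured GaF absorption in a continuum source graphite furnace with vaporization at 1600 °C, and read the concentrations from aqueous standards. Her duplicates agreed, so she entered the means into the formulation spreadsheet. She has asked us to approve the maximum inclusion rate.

The inclusion rate should wait for new measurements. At 1600 °C, calcium from limestone probably ties up fluorine as CaF, and results can run about 20% low. The spreadsheet would then allow too much limestone. Meanwhile, phosphate-rich ingredients read increasingly high with heat. Duplicates share these biases, and the errors cannot be trusted to cancel.

She should map the signal between 1000 and 1600 °C for standards and extracts, then remeasure just beyond its maximum, usually at 1300 °C. A flat correction will not do, because the size of the loss is poorly established. She should instead verify recovery at her own calcium and phosphate concentrations.

Each extract should be diluted to about 0.1 mg/L and paired with an equally diluted portion spiked by 0.1 mg/L. Integrated absorbances give c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample). Any lingering phosphate structure calls for more dilution.

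After conversion to mg/kg, the maximum limestone fraction is (limit − C_rest)/(C_limestone − C_rest), where C_rest describes the remaining ration. She should leave a margin for measurement scatter of around 10%.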